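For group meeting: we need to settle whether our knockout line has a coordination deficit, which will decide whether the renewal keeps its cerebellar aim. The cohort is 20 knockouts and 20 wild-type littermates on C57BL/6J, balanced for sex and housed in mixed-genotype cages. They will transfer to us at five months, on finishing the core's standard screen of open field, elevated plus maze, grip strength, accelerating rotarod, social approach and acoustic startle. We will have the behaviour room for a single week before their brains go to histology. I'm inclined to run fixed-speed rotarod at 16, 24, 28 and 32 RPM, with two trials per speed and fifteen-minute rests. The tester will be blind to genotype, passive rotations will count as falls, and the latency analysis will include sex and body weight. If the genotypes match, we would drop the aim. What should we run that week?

By the time these mice reach us, they will already have been on a rotarod. Our test would largely repeat the core's question in animals that have had a chance to learn the task. A mildly impaired knockout could widen its stance, shorten its steps and recover from misplaced feet without falling, so its errors would never reach our latency column. Matching genotypes could then mean either normal coordination or adequate compensation, and we would drop the aim in both cases.

A mouse could also stay up by clinging, but counting passive rotations as falls closes that route. Weight and sex are in the analysis, and blinding and mixed littermate cages leave little room for tester or cage bias. Lingering stress from the screen seems a small concern, since both genotypes share that history. None of this makes falling a sensitive measure of foot placement, though, and once the brains go to histology we cannot ask again.

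A narrow beam would be new to them and would record each slip even when the mouse recovers. We can't know that a subtle deficit exists, but we are fairly confident that the beam has a better chance of revealing one. Giving up the fixed speeds costs little, because the core's rotarod results should show any gross impairment, and its grip data will help us distinguish weakness from clumsiness.

We should spend the week on beam walking instead. We will train for two days on a wide beam, then test on 12 mm and 6 mm beams over the next two, filming three crossings per width and leaving a day spare. Hindfoot slips per crossing, scored blind and analysed with sex and weight, will be our primary outcome. We drop the aim only if the confidence interval excludes a meaningful excess of slips and the core's rotarod also shows no deficit.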